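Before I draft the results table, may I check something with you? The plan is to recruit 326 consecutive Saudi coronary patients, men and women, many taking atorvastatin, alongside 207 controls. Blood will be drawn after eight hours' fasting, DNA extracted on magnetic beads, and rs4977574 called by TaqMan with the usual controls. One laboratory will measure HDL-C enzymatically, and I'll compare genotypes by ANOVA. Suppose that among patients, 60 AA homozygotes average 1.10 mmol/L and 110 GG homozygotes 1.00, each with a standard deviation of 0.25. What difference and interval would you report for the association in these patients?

I'll start with the arithmetic. The GG mean is 0.10 mmol/L below the AA mean, and the standard error is 0.25 times the square root of (1/60 + 1/110), or 0.040. With 168 degrees of freedom, the 95% margin is about 0.079.

Could statins, sex, age or body mass have produced that gap? Genotype is fixed at conception and is unlikely to guide prescribing, so I would expect mostly chance imbalances. Atorvastatin raises HDL-C by roughly 0.05 mmol/L or less, so even a twenty-point difference in use would contribute only about 0.01. Sex matters more, at roughly 0.2 mmol/L, but explaining the whole gap would take a fifty-point difference in the proportion of women, whereas chance typically gives seven or eight. Likely age and weight imbalances would contribute less, and the interval already allows for chance imbalance.

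I also wonder about selecting only patients. People carrying the G risk allele may need slightly fewer other risk factors to develop disease. That effect should be small, and would tend to give GG patients higher HDL-C, the opposite of what you suppose.

Then I follow the HDL particle from vein to analyser. Its cholesterol changes little over an eight-hour fast or routine waits before separation, and it receives the same handling whatever its donor's genotype. I see no route there to a false difference.

I would report that HDL-C was 0.10 mmol/L lower in GG than in AA patients (95% confidence interval 0.02 to 0.18, p about 0.014), labelled as an unadjusted association among coronary patients. Put the heterozygotes and the overall ANOVA alongside it. Using the three-group pooled variance should barely alter the interval if their spread is similar.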